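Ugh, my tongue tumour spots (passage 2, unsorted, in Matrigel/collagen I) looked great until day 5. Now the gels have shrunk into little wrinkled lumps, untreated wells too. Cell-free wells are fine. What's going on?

Most likely your cells are contracting the gel. Unsorted passage 2 tongue cultures often carry plenty of fibroblasts, which collagen I activates. They pull on its fibres until the spot lifts and wrinkles, often around day 5. Intact blanks and affected untreated wells fit that well. The tumour cells can also pull, especially at high density. Protease digestion is less likely, as it usually leaves thin, soft or holed gels.

Look through your day 3 to 5 images for spindle cells linking clusters or lining the gel edge. Staining a lump or leftover cells for pan-cytokeratin and vimentin will help, since fibroblasts should be vimentin positive and keratin negative, whereas tumour cells may express both.

For the next run, I'd drop the collagen, since even a little can contract, and spot into 4 mg/mL Matrigel alone, on a preset base layer. Ordinary serum medium gives little invasion there, so feed with complete Endothelial Cell Growth Medium 2 mixed 1:1 with filtered medium conditioned by tumour fibroblasts (DMEM/F12, 10% serum). This supplies growth factors for invasion and sustains the fibroblasts. Isolates may differ, so first run untreated wells with and without collagen, at full and half density, for the whole assay. If the gels are dissolving instead, try 10 µM GM6001 in a test well.

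If you need collagen, deplete the fibroblasts and halve the seeding density. If you expand in 2D, a minute or two of dilute trypsin lifts fibroblasts first. From a suspension, plate on plastic for 20 to 30 minutes and collect the unattached cells, repeating once. EpCAM beads give a cleaner split but can miss EpCAM-low tumour cells. Freeze the fibroblast fraction so you can add it back at a known ratio, starting around one per ten tumour cells.

If you need both collagen and stroma, cast the gel across the whole well for better anchorage, or coat the surface with polydopamine. Failing that, dose earlier and finish by day 4.

Don't trust area measurements from this plate from day 5 onwards, because compaction alone can mimic a treatment response. You can probably still recover the cells with collagenase and dispase at 37°C for 30 to 60 minutes.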